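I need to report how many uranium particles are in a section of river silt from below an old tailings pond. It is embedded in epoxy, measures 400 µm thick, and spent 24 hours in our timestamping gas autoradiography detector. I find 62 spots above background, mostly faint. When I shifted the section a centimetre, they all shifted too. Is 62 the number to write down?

Do not report it yet. Sections over about 100 µm can hold air pockets that make faint false spots, shift with the sample and resemble grains spectrally. Using your original run, plot every spot's counts in hourly bins, keeping the earliest. Uranium particles stay constant within counting noise. Pockets typically increase over 4–10 hours before flattening, whereas dust and electronic discharges dwindle. Give the steady spots as your particle count, and state the thickness. List probable artifacts separately, and mark any spot with too few counts to show a trend as unresolved.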